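A readout that responds to two quantities can rank groups by the wrong one.

In drug-treated tumour spheroids, total LysoTracker Deep Red fluorescence might be taken as a measure of stress. But the dye labels living outer layers, so the total follows the amount of viable tissue, and small, growth-arrested spheroids score low.

Antibody targeting of gut bacteria is scored by sequencing coated and uncoated fractions. Unequal sequencing depth can shift that score even after equal subsampling, possibly because error filtering strips rare variants from shallow libraries. In both cases, uniform processing leaves the second influence intact.

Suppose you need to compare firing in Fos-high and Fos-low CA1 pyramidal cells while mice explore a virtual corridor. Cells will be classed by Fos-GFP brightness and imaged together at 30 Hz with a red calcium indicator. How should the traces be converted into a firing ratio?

Calcium signal also has two inputs: spike number and fluorescence per spike. The latter corresponds to tissue amount or sequencing depth. In slices, Fos-induced cells give smaller transients per spike despite similar kinetics and intrinsic electrophysiology, for unknown reasons. Shared settings therefore probably undercount them, and equal inferred rates suggest more, or differently patterned, Fos-high firing. Unlike sequencing depth, this factor needs a separate experiment.

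1. Image neighbouring induced and non-induced cells in current clamp, triggering known spike counts, including bursts.
2. Calculate g, the high-to-low ratio of integrated ΔF/F per spike.
3. If responses are roughly linear, divide the in vivo high-to-low ratio of integrated ΔF/F per second by g.
4. Report a range if g varies with spike count.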